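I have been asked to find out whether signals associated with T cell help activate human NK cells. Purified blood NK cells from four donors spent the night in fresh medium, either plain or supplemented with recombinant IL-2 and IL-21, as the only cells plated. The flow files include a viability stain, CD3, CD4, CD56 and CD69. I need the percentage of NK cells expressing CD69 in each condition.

Can I use my normal gate? It becomes unreliable when NK cells share a well with activated T cells, because they can pick up CD3 and turn dimly CD4-positive. Excluding those markers then removes real NK cells, so such experiments need a tracking dye applied to the NK cells before mixing.

Here the help came from recombinant cytokines, and there were no activated T cells to touch. I will gate live, single, CD3-negative, CD4-negative, CD56-positive cells as usual and compare CD69 with and without cytokines for each donor.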